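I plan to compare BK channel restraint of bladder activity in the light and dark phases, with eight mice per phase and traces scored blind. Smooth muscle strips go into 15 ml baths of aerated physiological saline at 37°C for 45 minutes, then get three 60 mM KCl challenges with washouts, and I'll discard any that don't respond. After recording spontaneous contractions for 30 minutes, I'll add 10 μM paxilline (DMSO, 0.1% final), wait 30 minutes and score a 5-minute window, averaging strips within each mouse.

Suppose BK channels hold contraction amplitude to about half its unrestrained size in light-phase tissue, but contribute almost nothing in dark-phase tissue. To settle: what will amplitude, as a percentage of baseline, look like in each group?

If BK channels halve amplitude, removing that restraint should double it, and blocking channels that contribute nothing should change little. I need to check whether the preparation preserves that arithmetic.

First I wonder whether the tissue will still reflect the phase in which it was collected. Depolarisation can shift peripheral clocks, and scoring comes roughly two to three hours after dissection. To erase the contrast, though, BK function would have to be largely remodelled in that time. That seems unlikely for a difference in channel abundance, and your supposition places the difference in the tissue itself.

Next I think about 10 μM paxilline. Thirty minutes at that concentration should give essentially complete BK block, but it can also partly inhibit the SERCA calcium pump. That would have to change amplitude nearly twofold to hide the light-phase response or mimic it in the dark phase. These contractions depend mainly on action potentials and L-type calcium entry, so I expect a smaller effect, shared by both groups.

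Finally, spontaneous activity can drift during the wait. After equilibration, KCl challenges and a 30-minute baseline, I expect drift and 0.1% DMSO to matter little beside a doubling, although they could nudge both values.

So I expect about 200% of baseline in light-phase strips and about 100% in dark-phase strips. The light-phase group shows the larger rise because it had more restraint to lose. Dark-phase strips may start with larger absolute contractions, but normalising each strip to its own baseline removes that difference.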